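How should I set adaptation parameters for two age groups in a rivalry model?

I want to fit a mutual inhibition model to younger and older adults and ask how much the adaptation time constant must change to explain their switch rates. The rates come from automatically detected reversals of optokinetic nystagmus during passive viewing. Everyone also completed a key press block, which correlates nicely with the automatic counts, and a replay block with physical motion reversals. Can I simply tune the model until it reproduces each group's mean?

Calibrate the rates before using them as targets. A detector can correlate near 0.9 with reference counts while reading high for slow switchers and low for fast ones. Your model would then probably understate the change in adaptation.

A plausible description is M = hT + f, with measured rate M, true rate T, detected fraction h and false detections per minute f. If h were 0.75, you would lose a quarter of the age gap.

1. Build reference counts from your report and replay blocks, covering slow and fast switchers of both ages. Count only changes between different exclusive percepts, timed midway through any mixed period.

2. Plot detected against reference rates with the identity line. The slope estimates h and the intercept estimates f. Confirm the slope in replay, because noisy presses flatten it too.

3. Cross-check by pairing individual events within a window of about 1.5 seconds, centered on the typical lag. Allow for chance pairings.

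4. See whether misses cluster among closely spaced switches before changing your smoothing. Compression can occur without such clustering, so a shorter filter may achieve nothing.

5. Compare h, f, blinks and tracking loss across ages. Extra false detections in the faster group can inflate the gap. If errors differ, compute T = (M − f)/h with each group's own coefficients.

6. If errors are shared, use common coefficients in that formula. The difference your model must explain becomes (M2 − M1)/h, and the ratio becomes (M2 − f)/(M1 − f).

7. Check that corrected rates follow the identity line in held-out data. Bootstrap observers through calibration, comparison and model fitting, and report rates and time constants both with and without correction.

Evidence for this compression comes from a single detector, and the linear model is an interpretation, so estimate your own coefficients. Mention also that they may shift when people stop reporting.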